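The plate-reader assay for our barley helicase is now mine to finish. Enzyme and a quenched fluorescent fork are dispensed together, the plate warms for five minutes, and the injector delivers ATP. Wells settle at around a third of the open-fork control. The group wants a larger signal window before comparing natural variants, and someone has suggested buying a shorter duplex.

Before replacing the substrate, I should change what the injector delivers. Our dispensing sequence puts enzyme on DNA before it sees ATP, which can cost about half the signal without making the wells look faulty.

I will warm half the wells with enzyme, ATP and magnesium, then inject fork. The others will follow the existing sequence, with equal timing and final concentrations. I know of this effect in just one helicase, so I need that direct comparison. If the plateau rises, and ATPase-dead controls stay flat, I will adopt and document the DNA start.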